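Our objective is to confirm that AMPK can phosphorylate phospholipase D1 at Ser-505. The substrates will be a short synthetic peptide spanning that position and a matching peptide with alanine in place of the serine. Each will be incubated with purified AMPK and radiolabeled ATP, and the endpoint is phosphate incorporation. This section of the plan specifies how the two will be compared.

We will use the alanine control as designed. Glutamine is preferred at Ser-505 when lipase activity matters, because alanine reportedly inactivates the intact enzyme. These short peptides have no lipase activity to lose, so that concern does not apply.

We will measure incorporation at equal peptide concentrations within the linear time range, subtract a no-peptide blank, and compare rates across independent reactions. Labeling of the serine peptide that falls toward background with alanine will identify Ser-505 as the acceptor in this peptide. The conclusion will not extend to lipase activation.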